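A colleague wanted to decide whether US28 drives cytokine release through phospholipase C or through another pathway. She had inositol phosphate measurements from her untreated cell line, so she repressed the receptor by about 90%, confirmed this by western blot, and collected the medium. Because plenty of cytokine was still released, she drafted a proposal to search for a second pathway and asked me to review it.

Most people would equate 90% less receptor with 90% less phospholipase C activity, as she did. However, US28 can act as if most of its copies are spare, even without agonist, so roughly half the inositol phosphate signal may remain. That could sustain the cytokine release. The estimate is rough, so she should measure inositol phosphates in the repressed cells, subtracting background from receptor-negative cells. Repressing until the band vanishes could still leave strong signaling. Before pursuing another pathway, she should test secretion with a knockout and a coupling-defective receptor.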